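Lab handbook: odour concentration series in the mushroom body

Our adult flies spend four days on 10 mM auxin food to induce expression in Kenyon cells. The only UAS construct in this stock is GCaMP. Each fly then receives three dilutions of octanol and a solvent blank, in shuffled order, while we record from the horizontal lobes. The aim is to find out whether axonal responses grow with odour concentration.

1. Use the lobe recordings as usual. Days of expressing an added ion channel can leave axonal calcium normal despite lost firing, which calls for spike counts against injected current. This stock induces only the indicator, so that concern does not arise.
2. Calculate background-corrected ΔF/F against the pre-odour baseline, keeping the outline and time window fixed so that trials are comparable.
3. Subtract the blank response and compare dilutions within each fly, because signal size varies between animals. Read a consistent rise as a stronger axonal response.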